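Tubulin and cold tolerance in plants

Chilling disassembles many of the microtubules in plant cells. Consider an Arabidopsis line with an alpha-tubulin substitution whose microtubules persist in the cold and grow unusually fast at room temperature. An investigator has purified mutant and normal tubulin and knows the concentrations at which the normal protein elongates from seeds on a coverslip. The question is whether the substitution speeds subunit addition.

Equal loading seems fair, but tubulin that assembles readily may nucleate throughout the solution at concentrations that suit normal protein. Begin by diluting the pure mutant stepwise to well below the normal range. Plot measurable growth rates against concentration. The slopes compare apparent on-rates even when the proteins share no usable concentration.

Should every dilution fail, compare a 1:1 mixture with normal tubulin at identical totals, confirming that the mixture's normal half cannot elongate seeds alone. The resulting rates describe the mixture. Support for mixing is slight and comes from yeast, so replicate it independently.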